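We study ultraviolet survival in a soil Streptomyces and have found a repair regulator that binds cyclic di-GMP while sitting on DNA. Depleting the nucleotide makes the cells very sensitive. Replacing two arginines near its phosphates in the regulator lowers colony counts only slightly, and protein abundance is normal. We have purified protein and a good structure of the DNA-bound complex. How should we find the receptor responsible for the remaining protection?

The usual next step is a screen for other receptors, but that assumes your mutant has stopped binding. Removing phosphate contacts can leave the bases recognized and the site working.

E. coli RNA polymerase illustrates the risk. Its traditional ppGpp Site 1 allele spares most of the guanine pocket and is only mildly damage-sensitive, whereas disrupting that pocket makes cells nearly as sensitive as having no ppGpp. Whether your regulator behaves similarly is a hypothesis, which you can test as follows.

1. Sort the contacts in your DNA-bound structure into base, sugar and phosphate groups.
2. Change the side chains that pack against or hydrogen-bond to guanine to alanine, together with one backbone contact.
3. Titrate wild-type and both mutant DNA-bound complexes against labeled nucleotide. Confirm that folding and DNA binding survive.
4. Compare a verified nonbinding mutant with wild-type and depleted cells across ultraviolet doses.
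5. Put that mutation into the depleted background, where it should add no sensitivity.

Start the screen if a substantial survival gap remains after binding is gone.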